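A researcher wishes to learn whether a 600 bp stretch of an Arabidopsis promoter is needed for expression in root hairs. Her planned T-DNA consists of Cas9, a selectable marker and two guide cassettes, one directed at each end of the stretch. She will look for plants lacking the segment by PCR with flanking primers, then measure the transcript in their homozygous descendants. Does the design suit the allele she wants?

She should keep both cassettes and screen as planned. The reasons follow from how each kind of allele, and its PCR band, comes about.

A single Cas9 cut repaired by end joining usually leaves at most a small indel. Removing a defined segment takes a cut at each boundary, followed by joining of the outer ends. Two boundaries therefore require two guides.

Primers flanking both cuts span the entire edit. If the unedited product has length L, the deletion product has length close to L minus 600 bp. The shorter band thus reports the event she wants.

A homology-directed knock-in arises differently. Both ends of a donor sequence must be incorporated correctly, and PCR across one junction sees only one of them. Junction counts and precise yield can then diverge. At Arabidopsis ROS1, where one guide is already effective, three or four cassettes for that site reduce precise knock-ins severalfold with junction positives still high. Since labs differ on this result, someone with an efficient knock-in should retain one cassette while testing it against three on full-length alleles.

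Her T-DNA contains no donor. There is no knock-in yield to lose, and each guide makes a separate, necessary cut. The ordinary deletion procedure follows:

1. Transform with the two-guide construct and select first-generation plants.
2. Amplify with primers outside both cut sites, running wild-type DNA alongside.
3. Sequence products that are about 600 bp shorter, because end joining can add or remove bases at the join.
4. Confirm inheritance in progeny that have lost the Cas9 T-DNA, since a deletion detected in a leaf may be somatic.
5. Identify homozygotes and compare their root-hair expression with that of the wild type.

The allele requires two cuts, so she should clone the construct as drawn.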